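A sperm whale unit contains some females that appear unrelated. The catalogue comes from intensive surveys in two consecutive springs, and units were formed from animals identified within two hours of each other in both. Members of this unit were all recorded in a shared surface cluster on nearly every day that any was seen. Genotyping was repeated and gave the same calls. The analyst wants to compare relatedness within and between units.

**Possible cause.** Low relatedness can be an artefact when the linking rule is applied to a long archive. Links pile up without expiring, so formerly independent units, or matrilines that spend much time apart, end up under one name. Such archives need association and modularity examined year by year before membership is fixed.

**Diagnosis.** That cause is absent here. Every link had to hold in both of the only two seasons, and the animals were almost always found together. There are no old links or often-separated subsets to untangle. Unit mates need not all be close relatives.

**Action.** Keep the unit as assigned. Splitting it by genotype would build the answer into the kinship test. Estimate relatedness for all pairs, code each pair as sharing a unit or not, and correlate the two matrices. Obtain significance by repeatedly permuting whale labels in one matrix. Report the within-unit and between-unit means as describing these two springs, since the surveys cannot tell how the females first came together.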